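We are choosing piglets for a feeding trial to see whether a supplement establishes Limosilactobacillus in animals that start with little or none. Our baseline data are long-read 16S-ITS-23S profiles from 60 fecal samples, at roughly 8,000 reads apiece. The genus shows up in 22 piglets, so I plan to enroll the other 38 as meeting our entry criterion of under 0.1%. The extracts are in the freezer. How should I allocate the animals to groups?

Confirm eligibility before allocating anyone. Long-amplicon profiling can miss a genus that makes up 10% or more of a sample, and your 22 positives may simply carry strains it recovers better. You could enroll heavily colonized piglets and later credit the supplement with bacteria they already had.

1. Test the baseline extracts by genus-specific qPCR with different primers, alongside total bacterial qPCR. Include known positives and extraction blanks.
2. Verify that the assay can measure below 0.1% of total 16S copies. Sequencing depth cannot supply this assurance.
3. Treat signals clearly above the blanks as sequencing false negatives, and exclude animals at or above your threshold. Assign qPCR negatives that assay's validated detection limit as their ceiling.
4. Randomize eligible piglets within litters, recalculating power if fewer remain. Measure the outcome with the same qPCR.

Reports of this dropout are mixed, and your workflow may be unaffected. Check by processing a mock community containing pig isolates and the supplement strain, remembering that success covers only those strains. Keep the long reads for tracking the variants they do detect.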